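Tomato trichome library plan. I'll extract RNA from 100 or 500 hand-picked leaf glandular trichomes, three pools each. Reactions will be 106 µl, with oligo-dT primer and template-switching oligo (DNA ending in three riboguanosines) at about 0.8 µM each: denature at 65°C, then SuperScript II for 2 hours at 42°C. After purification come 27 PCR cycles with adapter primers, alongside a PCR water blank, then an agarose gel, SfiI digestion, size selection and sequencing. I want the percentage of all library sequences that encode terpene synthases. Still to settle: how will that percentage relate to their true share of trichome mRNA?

The imbalance between oligonucleotide and template is the thing to watch. Each reaction holds about 85 pmol of each oligo, or roughly 5 × 10^13 molecules. A few hundred trichomes probably yield only nanograms to tens of nanograms of total RNA, containing very roughly 10^7 to 10^9 mRNAs. Each oligo therefore outnumbers the messages by tens of thousands to millions.

Could oligo-derived products make up much of the library? Here that is likely. SuperScript II copies DNA as well as RNA, and on reaching the end of an unblocked switching oligo it can add cytosines and switch again. Two hours allows primer-oligo products and concatemers to accumulate. They carry the adapter sequences, so 27 cycles will amplify them, and they can form a smear resembling cDNA. Purification, SfiI digestion and size selection will remove many short products, but longer artefacts and incompletely cut concatemers can survive. The PCR water blank never passes through reverse transcription, so it can be clean regardless.

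These sequences inflate the denominator, so I expect the terpene synthase percentage of all sequences to underestimate their true share, probably more in the 100-trichome pools. For illustration, if half the library were artefact, a true 2% would read as 1%. Triplicates would share this bias.

I will take a no-RNA control through reverse transcription and every later step, use a switching oligo with a blocked 5′ end, shrink the reaction to about 10 µl, and use the fewest cycles that work. After trimming adapters, I will calculate the percentage among reads mapping to tomato mRNAs and report the discarded fraction separately. Agreement between the 100- and 500-trichome pools would support that corrected figure. It will still be approximate, because PCR and size selection favour some transcript lengths, so I will check the main terpene synthases by RT-qPCR on unamplified cDNA.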